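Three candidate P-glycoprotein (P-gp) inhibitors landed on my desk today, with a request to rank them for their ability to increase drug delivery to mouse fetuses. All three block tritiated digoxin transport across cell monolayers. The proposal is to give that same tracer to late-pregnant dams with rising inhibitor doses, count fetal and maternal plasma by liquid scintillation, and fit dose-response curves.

First I need to know how high those curves can go. With digoxin, even complete inhibition would probably lift the fetal ratio by less than half, leaving little to rank. Mouse placenta has two syncytial layers with P-gp between them, and a slim, poorly permeable molecule can apparently avoid it through the connecting gap junctions. Our monolayers can't reveal that.

I'll order labelled paclitaxel, which is wider and enters membranes readily. Full inhibition on day 17.5 should then give roughly a sevenfold rise. I'll begin with 3 µg/h subcutaneously for 48 hours and check that concentrations have levelled off. Since the counter also sees metabolites, I'll separate the parent drug before counting.

An inhibitor might displace paclitaxel from plasma proteins, so every age-matched dose group needs equilibrium dialysis. The quantity I'll fit is (fetal concentration × fetal free fraction)/(maternal concentration × maternal free fraction).

The junction explanation remains unproven. I'll include knockout pregnancies to establish the real ceiling in our hands and to expose effects unrelated to P-gp.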